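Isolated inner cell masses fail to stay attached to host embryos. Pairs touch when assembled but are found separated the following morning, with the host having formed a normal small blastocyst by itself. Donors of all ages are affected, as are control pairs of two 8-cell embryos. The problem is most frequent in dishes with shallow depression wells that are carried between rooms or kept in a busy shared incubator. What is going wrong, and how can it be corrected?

The pairs are most likely being jolted apart before they adhere. The link with shallow wells and movement, together with the failure of your 8-cell controls, points away from the ICMs.

Make deeper, narrower wells by pressing an aggregation needle firmly into the plastic, so that both partners roll to the bottom and lean on each other. Use small drops under oil, assemble beside the incubator, and check contact once the dish is on the warm stage for the last time. Then slide it gently to the back of a quiet incubator and leave it overnight. If you must carry dishes between rooms, allow two to three undisturbed hours first.

To confirm the cause, split 8-cell pairs between deep and shallow wells, with one dish of each left quiet and one handled as usual.

If undisturbed pairs in deep wells still separate, look for zona remnants, which block contact, and then for damage from too long in acid Tyrode's. Remove embryos as soon as the zona dissolves and wash them well. Also make sure that the medium contains calcium, which adhesion requires, and that dishes stay warm during assembly.

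If you still need help sticking them together, a few minutes in phytohaemagglutinin followed by a thorough wash usually works. Injecting the ICMs into blastocysts avoids the problem altogether.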